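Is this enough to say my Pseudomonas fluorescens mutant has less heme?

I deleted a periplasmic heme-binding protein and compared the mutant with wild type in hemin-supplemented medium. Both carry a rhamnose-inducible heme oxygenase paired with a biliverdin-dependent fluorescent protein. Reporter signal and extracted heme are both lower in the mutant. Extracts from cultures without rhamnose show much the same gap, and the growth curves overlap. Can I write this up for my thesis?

You can write that heme differs between sensor-carrying strains. To say what the deletion does alone, you need both strains without the sensor.

Your rhamnose-free cultures may still make oxygenase, and its heme consumption could disturb the two genotypes unequally. Overlapping growth curves do not exclude that, and your extracts came from those same cells. The sensor-free difference could be negative, zero or positive. Mutants can certainly keep their direction, but there is too little evidence to say how often they reverse.

Run each genotype with empty vector, uninduced sensor and induced sensor, using one batch of hemin medium and one harvest time. From chemical heme per biomass, work out R = mutant/wild type. **The empty-vector R is the result for your thesis.** Verify it by pyridine hemochrome and by porphyrin fluorescence minus an unheated blank, and call any conflict unresolved.

Also report log(R with sensor) − log(R with empty vector), with its confidence interval from independent cultures. A clear departure from zero shows construct dependence. A blot for tagged oxygenase without rhamnose can reveal leakage, though it cannot prove that leakage is responsible.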